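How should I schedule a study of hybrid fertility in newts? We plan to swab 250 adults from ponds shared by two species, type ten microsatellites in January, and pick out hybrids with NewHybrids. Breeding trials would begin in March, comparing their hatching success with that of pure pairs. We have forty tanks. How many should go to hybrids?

Best answer. Your replicates will be the rare positives from a large screen. Whenever real positives are scarce, even modest error can fill that group with ordinary cases. Something similar happens in daily images of the developing brain, where synaptic spots that have simply moved get counted as new ones.

Here, pure newts carrying alleles found in both species could occupy your hybrid tanks. They would breed normally, and you would conclude that hybrids are fully fertile without having tested one.

Schedule validation before allocating tanks. With about ten microsatellites, NewHybrids can flag a tenth of pure mammals. For newts that is only a suspicion, but it would yield 25 false candidates. Before January, simulate pure genotypes from reference populations and measure how often your settings miscall them. Look for a clear excess in the real sample, and for candidates that persist in Structure and in subset reruns. Leave time to type these and the references at thousands of SNPs, even if breeding must wait, and allocate tanks by the number confirmed, which may be zero.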